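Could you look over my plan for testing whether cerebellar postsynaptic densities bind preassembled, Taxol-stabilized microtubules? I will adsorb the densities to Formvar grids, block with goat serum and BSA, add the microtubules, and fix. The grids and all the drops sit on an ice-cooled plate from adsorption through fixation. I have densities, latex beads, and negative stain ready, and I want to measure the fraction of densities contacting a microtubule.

Blocking on ice can fall short when a grid is later warmed to 37°C to polymerize tubulin. The film may then hold microtubules and create chance contacts, which calls for another block at that temperature. Your microtubules are already assembled, and your grids stay cold until they are fixed. You are already blocking at the assay temperature, so go ahead with your ordinary cold block.

1. Let the densities attach for 10–15 minutes on the cold plate.
2. Transfer to 10% normal goat serum in 20 mM Tris-buffered saline, pH 7.5, containing 1:100 protease inhibitor cocktail, for 10 minutes.
3. Follow with 5% BSA in the same saline for 3 minutes.
4. Wash in chilled 80 mM PIPES, pH 6.9, with 2 mM MgCl₂ and 0.5 mM EGTA.
5. Apply the chilled microtubules, keeping Taxol in the buffer. Choose a concentration and time that leave individual filaments easy to trace, and hold both constant across grids.
6. Fix on the plate with 1% glutaraldehyde, starting with 5 minutes and allowing longer if preservation is poor. Wash and negatively stain.

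Run the normal controls alongside. An unblocked grid without densities will show whether the microtubules survive your cold incubation. A blocked grid without densities should retain very few, confirming that the block works. Inspect the microtubule-only images for aggregates resembling densities, and use their dimensions to choose a counting cutoff, with about 200 nm as a first guess. Look also at densities exposed to the incubation buffer alone to make sure they remain intact.

For the measurement, photograph random fields and divide the number of densities touching a microtubule by the total number counted. Do the same for similarly sized latex beads carried through identical steps, since some filaments will land beside any particle. A density fraction above the bead fraction supports association with stabilized microtubules under these cold conditions.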